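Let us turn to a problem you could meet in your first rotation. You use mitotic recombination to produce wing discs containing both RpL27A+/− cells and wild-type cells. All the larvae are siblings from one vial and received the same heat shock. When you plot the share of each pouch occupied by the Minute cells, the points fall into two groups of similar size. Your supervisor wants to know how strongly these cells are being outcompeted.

Data like these arise because a vial holds both sons and daughters, and Minute cells occupy considerably less of the pouch in sons. Your low group is probably male. The overall mean lands between the groups and describes hardly any real disc.

So repeat the experiment, sex the siblings before you dissect, and calculate loser area over pouch area for each sex. Any later comparison should be male against male or female against female, within one heat-shock batch.

You might blame the X-linked FLP, but the gap remains with an autosomal FLP, and neutral clones do not show it. Those findings come from one laboratory, and you can run both controls yourself.

Do males compete harder, then? Coverage cannot tell you, because it reflects growth as well as death. To answer your supervisor, take full-depth stacks and count the fraction of losers dying within two cell diameters of winners, and separately in clone centres. Expect no detectable sex difference at the border. Report lower coverage in males, and leave the mechanism open.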